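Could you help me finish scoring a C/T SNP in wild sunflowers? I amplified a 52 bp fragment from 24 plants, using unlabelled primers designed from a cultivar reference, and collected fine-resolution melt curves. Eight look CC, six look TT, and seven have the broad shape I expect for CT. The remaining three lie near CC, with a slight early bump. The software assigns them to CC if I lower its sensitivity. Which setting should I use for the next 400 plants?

Leave those three uncalled, because they may be heterozygotes that a lower sensitivity would hide.

Your primers cover most of the fragment, and wild plants may differ from the cultivar beneath them. Even a mismatch at a primer's 5' end can weaken annealing to one chromosome. Its allele starts amplifying late and never catches up, so the curve shifts toward the homozygote of the matched allele. If one allele makes up a fraction p of the product, the heteroduplex fraction is 2p(1-p). In theory, a 90:10 ratio leaves 18% instead of 50%, which could reduce a shoulder to your slight bump.

1. Align any sequences available for these populations, and look for variants along the entire length of both primers. Keep spare markers ready.
2. Make sure your 24 plants span your collection, and inspect their normalised and derivative curves. Expect at most two homozygote curves and just one heterozygote shape.
3. Rerun the three odd plants to exclude loading errors. Withhold their calls if the bump persists.
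4. Use outside primers to sequence about 500 bp centred on the SNP from an odd plant, an ordinary CT and a homozygote. Compare both binding sites with your primers. The 52 bp product cannot answer this, since the primers have overwritten those sites.
5. If either site varies, replace the assay. If this SNP is essential, score it by sequencing, or move the primer and validate afresh.
6. Check whichever assay you keep with replicates and by sequencing plants from every curve group. Include apparent homozygotes, because complete loss of one allele gives a normal-looking curve. Do this again for new populations.

Evidence for the 5' effect is limited, and some such mismatches will be harmless. Your reads will show whether these plants really are CT and whether they carry a second variant under a primer.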